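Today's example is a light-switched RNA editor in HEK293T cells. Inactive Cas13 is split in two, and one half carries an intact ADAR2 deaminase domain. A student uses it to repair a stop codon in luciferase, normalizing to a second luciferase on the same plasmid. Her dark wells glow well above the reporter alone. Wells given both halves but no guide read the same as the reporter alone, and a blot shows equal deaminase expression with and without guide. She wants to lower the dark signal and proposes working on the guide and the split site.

Is she aiming at the right parts? Recall when that plan disappoints. Light controls only the recruitment of the deaminase, which is active all the time. An overexpressed hyperactive variant can repair a stop-codon reporter with no guide at all. When that happens, guide redesign leaves most of the leak, and you should compare deaminase variants first.

But look at her wells without guide. They contain just as much deaminase, and they read the same as the reporter alone. Her enzyme is not measurably repairing this reporter unaided. The leak needs the guide, so her plan is right, and she can keep her deaminase.

Here is how she proceeds. First, she measures the reporter alone, which we'll call R, and the reporter with the deaminase-bearing half and targeting guide, G. Alongside them she runs the complete system in darkness, D, and in light, L. She keeps the same normalization, matches deaminase expression, and repeats G with a non-targeting guide to check that any increase depends on targeting.

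Second, she subtracts. Since the enzyme alone adds nothing, G−R estimates what the guide contributes without the other Cas13 half. D−G estimates reassembly in darkness. Treat both as approximate, because the components can interact.

Third, she works on the larger term. If that is G−R, she redesigns the guide. If it is D−G, she tries another split site or dimerizer.

Fourth, she tiles spacer lengths and mismatch positions in both light and darkness. She should include 50-nucleotide spacers, since these can give better induced editing than 30-nucleotide ones. She keeps the design with the best L/D that still edits enough.

Finally, she sequences RT-PCR products from lit and dark cells. At the target base, the edited fraction is the guanosine peak divided by the sum of the adenosine and guanosine peaks.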